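Anyone identifying bacteria would expect an oxidase colour test that passes its controls to agree with other brands. With Stenotrophomonas maltophilia, however, one product can read positive and another negative, for reasons still unknown. The resulting misidentification is then counted against the identification panel.

Binding studies have a similar trap. Clotting factor X from plasma may include a little active protease, which upsets measurements on certain targets, possibly by damaging them. Both reagents appear to meet requirements, yet bring along a property that the user never selected.

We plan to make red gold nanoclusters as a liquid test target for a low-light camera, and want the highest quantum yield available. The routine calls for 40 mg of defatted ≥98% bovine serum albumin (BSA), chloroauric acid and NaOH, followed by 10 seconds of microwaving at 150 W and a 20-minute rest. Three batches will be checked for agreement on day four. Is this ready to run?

The plan accepts one commercial grade and checks it only against itself. Any handicap built into that grade will repeat perfectly and pass unnoticed.

- The BSA grade matches the choice of oxidase brand or factor X stock.
- Agreement among batches matches the reassuring oxidase controls.
- Fatty acid content matches the trace protease, as a variable left by purification.

The last match is imperfect. The protease needs disabling, whereas fatty acids are useful: they modestly increase quantum yield, probably by making the clusters' environment stiffer or less polar. The routine would deliver three consistent but needlessly dim targets.

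Amend it before running. Without additives, the better purchase is ≥98% BSA that has not been defatted. Since we want the maximum, keep the defatted protein and add six molar equivalents of palmitic acid, or 62 µL of a 15 mg/mL ethanol stock per batch. It can go in directly after synthesis. Expect about a quarter more yield than in an equally aged control given ethanol alone.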